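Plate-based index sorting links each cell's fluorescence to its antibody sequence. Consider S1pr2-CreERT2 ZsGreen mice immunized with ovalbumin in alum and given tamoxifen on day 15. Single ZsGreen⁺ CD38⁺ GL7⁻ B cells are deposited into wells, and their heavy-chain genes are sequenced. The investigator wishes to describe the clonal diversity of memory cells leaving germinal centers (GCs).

Single-cell resolution does not establish ancestry. Throughout the response, this driver also labels activated B cells that become memory directly, so roughly half the wells may hold GC-independent cells despite the late pulse. Filtering on switched isotypes sacrifices about half the true GC progeny, while filtering on antigen binding can concentrate the unwanted cells.

The index file must therefore include division history. Use mice that also carry Vav-tTA and Col1a1-tetO-H2B-mCherry, in which doxycycline halts mCherry synthesis and each division halves the signal. For tamoxifen on day 15, inject 2 mg doxycycline intraperitoneally on day 12, then provide 1 g/L in water with 5% sucrose for six days. Sort on day 18. In each animal, place the boundary between bright follicular cells and dim GC cells, and calculate diversity from the dim memory wells, whatever their isotype.

These wells are predominantly GC-derived, since extrafollicular proliferation also dilutes mCherry. Findings vary among laboratories, so confirm that dim wells are more mutated and bright wells almost entirely unswitched.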